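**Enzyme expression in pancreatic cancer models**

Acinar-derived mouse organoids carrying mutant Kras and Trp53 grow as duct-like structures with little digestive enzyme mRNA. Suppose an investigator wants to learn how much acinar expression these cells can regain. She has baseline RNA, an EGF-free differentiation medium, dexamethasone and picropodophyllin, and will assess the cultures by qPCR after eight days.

Most people would first apply both drugs until harvest. In nonmutant organoids, however, these agents launch redifferentiation and then impede its later stage, so constant exposure risks understating what the cells can regain. Supply 10 µM dexamethasone with 0.2 µM picropodophyllin during days 0–4 only, then switch completely to medium lacking both. On day 8, compare Amylase and Cpa1 against continuously dosed wells. Reduced Krt19 and Mki67 cannot establish maturation, because they fall on either regimen. Mutant cultures recover only transiently, so sample again later before claiming a lasting change.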